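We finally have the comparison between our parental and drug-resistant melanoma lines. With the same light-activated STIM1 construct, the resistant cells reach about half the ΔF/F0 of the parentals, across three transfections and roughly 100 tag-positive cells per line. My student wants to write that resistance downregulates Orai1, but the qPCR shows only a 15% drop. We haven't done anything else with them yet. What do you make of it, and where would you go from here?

I wouldn't write that yet. A 15% mRNA drop is within ordinary qPCR noise, and half the ΔF/F0 needn't mean half the influx. My first suspects are unequal construct expression or higher resting calcium inflating F0, so reanalyse your existing cells at matched tag intensity, treating each transfection as one replicate. Plot response against intensity rather than dividing by it: in some lines, more STIM1 construct gives smaller responses, so the resistant cells could be expressing too much.

Then run Fura-2 on untransfected cells, using 1 µM thapsigargin in calcium-free buffer followed by 2 mM calcium. Equal entry points towards the construct or readout. If entry is lower, repeat in high potassium to equalise membrane potential, and use manganese quench to separate reduced influx from faster clearance.

If an influx deficit persists, check Orai1 protein with a validated antibody, measure Orai2 and Orai3, and try Orai1 rescue. For now, your student can report smaller light-evoked calcium signals in the resistant line.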